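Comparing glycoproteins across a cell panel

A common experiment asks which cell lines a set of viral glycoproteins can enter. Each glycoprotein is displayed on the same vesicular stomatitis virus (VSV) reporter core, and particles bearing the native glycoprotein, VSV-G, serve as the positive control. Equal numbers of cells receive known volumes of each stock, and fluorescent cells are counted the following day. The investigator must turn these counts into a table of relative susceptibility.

Fluorescence requires both entry and a cell that supports the core. A failed VSV-G well cannot tell you which was missing, and a line that resists VSV-G may be infected efficiently through another glycoprotein. Discarding such lines loses true positives. Dividing by VSV-G also distorts the table, because a tenfold weakness in its entry raises every ratio tenfold. Let any envelope establish that a line can report entry, as follows.

1. Test all envelopes on all lines, regardless of pilot results. With few envelopes, include a second broadly active control that uses another receptor.
2. Set each line's detection threshold from replicate background wells. For single-cycle systems, use dose-matched envelope-free particles.
3. Read negatives again later, for example at 72 hours. Repeat saturated wells at a tenfold lower dose, diluting further as necessary.
4. Retain every line in which any envelope reproducibly exceeds background. The core works in those cells, so failures of other validated stocks, VSV-G included, suggest entry blocks.
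5. Mark wholly negative lines as unresolved. Each additional unrelated envelope that fails makes a post-entry block more plausible, but locating the block takes an independent entry assay.
6. Convert each unsaturated positive fraction p to m = −ln(1 − p). Calculate T = (m − m_background)/v, where v is stock volume, and report log10(T_line/T_reference) against a fixed susceptible line given the same stock. Present VSV-G as one more envelope, and give undetected entry as an upper bound.
7. Where only one envelope succeeds, verify specificity by antibody blocking or receptor knockdown.

The supporting evidence is limited to a few resistant lines and replication-competent VSV with rhabdovirus glycoproteins, with entry blocks inferred. Extension to single-cycle particles is reasoned, and the score is an untested convention. Finally, entry through a glycoprotein does not establish that its parent virus replicates in that line.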